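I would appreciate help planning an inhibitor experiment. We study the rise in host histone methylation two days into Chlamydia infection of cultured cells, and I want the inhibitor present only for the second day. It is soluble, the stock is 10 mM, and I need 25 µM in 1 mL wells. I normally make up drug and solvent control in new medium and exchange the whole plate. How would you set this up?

Keep the cells in the medium they already have. An exchange at 24 hours can itself dampen hypermethylation, and because your solvent control loses signal too, you would never notice.

Add well volume × target concentration / (stock concentration − target concentration), which is 2.5 µL here. Premix it with 100 µL from that well, pipette it back, and treat solvent controls identically. Reserve untouched wells and exchange-only wells, running every condition with and without infection. Check both solvent and exchange-only wells against untouched ones to see what each handling costs, then compare inhibitor with solvent.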